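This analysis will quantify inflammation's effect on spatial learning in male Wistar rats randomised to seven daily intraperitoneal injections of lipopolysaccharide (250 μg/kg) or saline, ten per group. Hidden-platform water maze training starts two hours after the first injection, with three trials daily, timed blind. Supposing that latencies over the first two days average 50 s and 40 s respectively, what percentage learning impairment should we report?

The obvious reading is that treated rats take 10 s longer than a 40 s baseline, giving a 25% learning impairment. That requires both groups to swim equally fast and try equally hard to escape, since latency depends on speed as well as route.

Here that assumption is unsafe. Lipopolysaccharide at 250 μg/kg causes lethargy, altered body temperature and reduced motivation, which are well developed by two hours and strongest after the first injections, before tolerance develops. The first two training days fall in that window. Only the treated group is sick, and sickness pushes latency upwards. The effect need not be large: a 10 m path takes 40 s at 25 cm/s and 50 s at 20 cm/s, so slowing by a fifth would produce the entire difference with identical navigation. Randomisation and blind timing cannot remove this.

We will therefore track path length, swim speed and floating, and include visible-platform trials at the same interval after injection. Longer paths with normal speed and visible-platform performance would support a spatial deficit, whereas similar paths swum more slowly would point to sickness. Training after the acute illness has subsided, followed by a probe trial, would give a cleaner test.

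These latencies support no percentage for learning impairment. We should report a 25% longer escape latency during acute lipopolysaccharide exposure, with its confidence interval, and state that the contribution of learning is unknown.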